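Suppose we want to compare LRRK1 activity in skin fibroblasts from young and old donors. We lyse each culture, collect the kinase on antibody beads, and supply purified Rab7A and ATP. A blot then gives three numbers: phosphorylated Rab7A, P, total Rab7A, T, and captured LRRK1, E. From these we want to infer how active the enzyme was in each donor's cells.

Early in the reaction, P/T is proportional to E × a × f, where a is the original activity per molecule and f is the fraction surviving isolation. Thus (P/T)/E tracks a × f, and correcting for recovery cannot remove f. Lysis in 1% Triton X-100 lowers f while sparing E. Therefore use 0.3% CHAPS or 1% digitonin, with Triton-free washes, to approach recombinant activity. Evidence is sparse, so compare detergents in your fibroblasts against recombinant LRRK1. For direct lysate blots, f is irrelevant, and Triton extracts about twice the Rab7A.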